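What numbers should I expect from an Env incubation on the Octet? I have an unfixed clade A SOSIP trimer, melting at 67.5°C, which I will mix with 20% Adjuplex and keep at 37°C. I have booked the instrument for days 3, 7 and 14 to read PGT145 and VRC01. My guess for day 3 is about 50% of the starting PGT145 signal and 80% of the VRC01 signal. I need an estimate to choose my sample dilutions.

Adjuplex is a carbomer-lecithin adjuvant, and with unfixed trimer both signals may be at background by your first booking. A high melting temperature does not prevent this. Expect apex and CD4-binding-site binding to vanish together, with no lasting VRC01-positive population. Half remaining after a week is more typical of saponin complexes. Rebook for 0, 2, 6, 12, 24, 48 and 72 hours, dilute late samples as little as practical, and express each response as a percentage of its untreated starting value. Few trimers have been examined, so confirm yours on native gels.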